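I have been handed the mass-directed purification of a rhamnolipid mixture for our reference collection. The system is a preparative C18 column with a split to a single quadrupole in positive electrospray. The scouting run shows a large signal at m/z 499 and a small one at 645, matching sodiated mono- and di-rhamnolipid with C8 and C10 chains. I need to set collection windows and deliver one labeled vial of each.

I should first establish that there are two things to collect. Electrospray can apparently attach rhamnose as well as strip it, so triggering on 645 might fill a mislabeled vial with mono-rhamnolipid. I'll overlay both traces, expecting real di-rhamnolipid to emerge earlier. If the weak 645 only rises and falls with 499, I'll suspect an artifact and collect one putative mono-rhamnolipid fraction. Being heavier doesn't make 645 the parent. Since addition is only thinly documented, I'll check the fraction by HSQC, where one anomeric correlation would indicate one rhamnose.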